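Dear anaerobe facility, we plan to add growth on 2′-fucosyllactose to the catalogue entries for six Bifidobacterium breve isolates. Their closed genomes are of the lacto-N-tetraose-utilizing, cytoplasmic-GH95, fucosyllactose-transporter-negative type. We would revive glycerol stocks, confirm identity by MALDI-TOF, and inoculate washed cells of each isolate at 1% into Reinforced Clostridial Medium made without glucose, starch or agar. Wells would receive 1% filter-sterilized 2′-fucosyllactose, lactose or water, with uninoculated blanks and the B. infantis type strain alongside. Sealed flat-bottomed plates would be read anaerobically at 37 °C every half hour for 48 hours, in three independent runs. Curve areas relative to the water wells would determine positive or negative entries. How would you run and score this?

Your isolates' genotype makes little or no growth on 2′-fucosyllactose the likely result. A cytoplasmic GH95 fucosidase cannot reach a sugar that the cell does not import, and lacto-N-tetraose uptake does not imply fucosyllactose uptake. The main scoring danger is therefore a weak signal being entered as a positive.

Reinforced Clostridial Medium supports some growth from its extracts and peptone even without glucose and starch, but the water wells share that background. Washing limits sugar carryover, and omitting agar removes a source of turbidity. Lactose shows whether each isolate can grow in this medium, while B. infantis shows that the conditions support growth on the test substrate. Cross-feeding is unlikely in separate pure cultures. Lysed cells could release some fucosidase, but I would expect any resulting growth to be slight and late.

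The water wells cannot account for other sugars arriving with the 2′-fucosyllactose. Preparations can contain residual lactose, and you have not specified purity. As a rough illustration, 3% contamination would supply 0.3 g/L, potentially enough for a small, reproducible rise in density. An early rise that persists for 48 hours accumulates considerable curve area, even if the intended substrate is untouched. Neither the blanks nor B. infantis would reveal this.

I would run the cultures as planned, with one precaution in scoring: set the positive threshold above the growth that impurities could support. Use the lot's certificate of analysis and, unless contaminating sugars are negligible, include wells with lactose at their combined maximum concentration. Enter an isolate as positive only if it clearly exceeds that baseline in the independent runs, and otherwise as negative under these conditions, provided its 1% lactose wells and B. infantis grew. I am fairly confident that this will give reliable entries, and six negatives would be an entirely plausible result.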